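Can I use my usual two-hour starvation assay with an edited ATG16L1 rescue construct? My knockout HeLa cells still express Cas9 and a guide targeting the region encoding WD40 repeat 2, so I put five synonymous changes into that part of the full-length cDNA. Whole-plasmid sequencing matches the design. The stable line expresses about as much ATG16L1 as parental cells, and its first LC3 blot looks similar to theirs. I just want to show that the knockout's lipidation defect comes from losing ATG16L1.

Yes, go ahead with your usual assay.

Editing this region causes trouble when the protein actually loses a repeat. All seven are needed to close the propeller, and an incomplete one can wipe out lipidation and FIP200 binding even though the FIP200 site is still there. Taking off the whole domain is gentler, although it can delay induction and reduce resting turnover. Those constructs call for extended time courses and separate turnover measurements.

Your changes are synonymous, so your cells make the wild-type protein with a complete propeller. Codon changes can affect expression, but you have already checked that. An ordinary rescue experiment answers your question:

1. Plate parental cells, empty-vector knockout cells and your rescue at similar densities.
2. Give each line four conditions: fed and starved for two hours, each with vehicle or bafilomycin. Use your established dose and the same exposure throughout.
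3. Blot for LC3, ATG16L1 and a loading control, keeping the samples you will compare on one membrane and within the linear range.
4. Divide each LC3-II signal by its loading signal.
5. Subtract the vehicle value from the bafilomycin value to obtain flux for each line and feeding condition.
6. Repeat on at least three separate days, and plot the individual values with the differences between lines and their uncertainty.

If the knockout has little flux and the rescue returns it to roughly the parental level, conclude that losing ATG16L1 caused the defect. You do not need extra deletion constructs or binding assays for that claim.

Reports on WD40 deletions are mixed, so test their behavior yourself if you ever make them. For this construct, the parental lanes provide the check you need, including whether the added protein is abundant enough to inhibit autophagy.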